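An RNA interference counter-screen is meant to weed out hits that merely reduce reporter expression. I read that its non-targeting control can reduce expression as well, perhaps through a short match to a host gene. Hits with the same fault then pass straight through.

My yeast reading has a similar twist. D-serine looks like a blank for testing whether L-serine prolongs survival, but high doses give an unexplained benefit of their own. In both cases the yardstick shifts along with the thing measured, and the difference comes out too small.

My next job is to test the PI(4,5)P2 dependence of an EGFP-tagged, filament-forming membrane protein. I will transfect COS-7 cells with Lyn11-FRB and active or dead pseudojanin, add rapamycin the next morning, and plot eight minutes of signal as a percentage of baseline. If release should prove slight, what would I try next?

My yardstick is also a treated sample, so any push that it has received toward release is subtracted from my answer. The anchor stands where the control RNA and D-serine stand. It might leave only tightly bound protein behind, and I would abandon a real lipid requirement.

Lyn11-FRB can lower localization before rapamycin arrives, and neither my percentages nor the dead enzyme would tell me. The evidence is one protein, with no explanation, and filament assembly could also resist release.

I'll first compare unnormalized localization with and without anchor, holding expression, DNA and timing constant. Then I'll drop the anchor and express constitutively active 5-phosphatase IV for about 14 hours, beside inactive enzyme and protein alone. In separate wells, a PI(4,5)P2 reporter should leave the membrane while a phosphatidylserine reporter stays. Loss of my protein only with active enzyme would support dependence, though possibly an indirect one.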